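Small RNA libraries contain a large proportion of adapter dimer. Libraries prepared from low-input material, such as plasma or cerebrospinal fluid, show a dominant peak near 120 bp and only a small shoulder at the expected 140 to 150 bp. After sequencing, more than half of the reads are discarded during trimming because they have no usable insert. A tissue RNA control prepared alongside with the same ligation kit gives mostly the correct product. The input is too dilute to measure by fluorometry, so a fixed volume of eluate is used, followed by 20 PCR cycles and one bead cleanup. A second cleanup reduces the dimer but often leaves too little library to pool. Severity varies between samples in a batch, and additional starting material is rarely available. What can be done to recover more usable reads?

The likeliest cause is too much adapter for so little RNA, since your tissue control works. I'd try these in order:

1. Dilute both adapters. Compare 1:2, 1:4 and 1:10 with your usual amount on pooled spare eluate or healthy donor plasma, including a water blank. Choose by yield of correct product, because overdilution reduces ligation too.
2. Get more RNA into the reaction. Elute in a smaller volume or concentrate the whole eluate. Use glycogen or linear acrylamide if precipitating, since carrier RNA can get sequenced.
3. Pool first, then size select once. Balance indexed libraries by their 140 to 150 bp product, and cut that band from a 6% native polyacrylamide gel or use a Pippin. Beads resolve a 20 bp difference poorly. This can also rescue your existing libraries.
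4. Check for extraction losses or inhibitors if some samples remain poor. Add one spike-in at lysis and another to the eluate, then run RT-qPCR. If only the first is low, improve the extraction. If both are, suspect inhibition and add a wash and dry spin.

Avoid extra PCR cycles, which amplify dimer too. If it still dominates, switch to a kit with dimer suppression, such as QIAseq miRNA or NEXTFLEX. For irreplaceable libraries too weak to purify, sequence deeper and accept the waste.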